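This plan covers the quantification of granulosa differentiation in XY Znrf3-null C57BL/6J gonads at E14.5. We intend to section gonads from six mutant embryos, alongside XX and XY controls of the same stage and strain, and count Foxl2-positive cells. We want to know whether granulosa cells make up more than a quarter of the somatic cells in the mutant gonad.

Supporting-like cells, which express Pax8, expand and gain Foxl2 in this mutant, so our count risks overstating granulosa differentiation. We will run Foxl2/Pax8/Sox9 RNAscope on a few mutants and controls, confirming that weak Pax8 registers above negative-control background. We will then count would-be granulosa cells carrying any Pax8, since the most Foxl2-rich supporting-like cells express least. Because Pax8 separates these types imperfectly, all counts will be called marker-defined. If omitting those cells leaves our answer unchanged, we will keep the usual count. Otherwise, we will try co-staining every sample, reporting Foxl2-positive cells with and without Pax8 separately.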